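An immunologist might assume that electron micrographs of a vaccine protein mixed with a donor's antibody fragments show every site recognised. Yet sites bound only weakly can be missing, possibly because those fragments fall off during purification. Firmly bound fragments remain, so the map looks convincing.

An enzymologist might equally trust a preparation of formate hydrogenlyase that retains its hydrogenase activity. Purified under oxygen-free gas containing hydrogen, however, this bacterial complex lacks most of one loosely held subunit, possibly because hydrogen weakens the contact. In each case, the survivors say little about what preparation has removed.

Exercise.

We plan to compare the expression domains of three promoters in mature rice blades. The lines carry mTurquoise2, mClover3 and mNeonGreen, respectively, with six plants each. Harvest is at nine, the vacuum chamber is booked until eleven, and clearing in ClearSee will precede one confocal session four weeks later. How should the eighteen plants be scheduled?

Solution. The bookings imply one treatment for three components that may differ in resilience. Equal handling then produces unequal losses. Here mTurquoise2 resembles the firmly bound antibody, while both green proteins are vulnerable, so their promoters would appear active in too few cells.

The analogy cannot supply the timings, which are qualitative knowledge about rice blades. For mTurquoise2, 1.5 hours of fixation suffices. For mClover3, scrape the adaxial surface two or three times and fix for three hours, which means extending the chamber booking to about one o'clock. Use fresh 4% formaldehyde with 0.1% Silwet L-77, and assign someone to cycle the vacuum five times at the start and every 15 minutes throughout.

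No extension rescues mNeonGreen, which is inadequately preserved even by scraping or overnight fixation. Book the confocal on harvest day too, and image that line alive, scraped and mounted in phosphate-buffered saline. Include live pieces of the other two lines, both to compare promoters under the same conditions and to check their later cleared images for loss.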